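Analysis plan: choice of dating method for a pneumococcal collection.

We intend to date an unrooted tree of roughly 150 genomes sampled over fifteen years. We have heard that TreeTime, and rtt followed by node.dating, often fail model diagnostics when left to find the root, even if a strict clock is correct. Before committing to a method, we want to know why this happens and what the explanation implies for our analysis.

The excess failures arise because these pipelines put the root in the wrong place. On simulated strict-clock trees from constant-size populations, they fail roughly 20-40% of the time. The true root removes the excess, while the true rate does not.

Why they misplace it is less certain. Root-to-tip regression ignores shared ancestry among tips, which is one possible explanation, but the fault could instead lie in these two implementations or their settings.

BactDating, treedater and LSD fail about 5% of the time or less under the same conditions. They differ from the regression pipelines in root search, dating algorithm and implementation, so we cannot credit any single component. We will adopt BactDating whole and let it find the root.

Because simulated rates may not transfer to our collection, we will run posterior predictive and residual checks in DiagnoDating, testing residuals on posterior trees. To learn whether rooting matters here, we will also run TreeTime with its own root and with BactDating's, holding other settings constant, and compare root positions, diagnostics and key dates.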